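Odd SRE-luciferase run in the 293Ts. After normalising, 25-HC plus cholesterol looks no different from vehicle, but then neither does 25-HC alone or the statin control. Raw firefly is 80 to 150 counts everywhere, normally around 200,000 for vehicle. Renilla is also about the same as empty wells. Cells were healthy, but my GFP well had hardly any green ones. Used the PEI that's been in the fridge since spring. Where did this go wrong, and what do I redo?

The transfection almost certainly failed, and the old PEI is my first suspect. Both luciferases are at background and GFP barely expressed, so this run tells you nothing about your treatments. The ratios are just noise divided by noise.

Make fresh linear PEI at 1 mg/mL, pH 7, filter it and freeze aliquots. Before repeating everything, compare old and fresh PEI using a trusted GFP prep, with a commercial reagent alongside if you have one. Per well of a 24-well plate at about 70% confluence, mix 500 ng DNA with 1.5 µg PEI in 50 µL Opti-MEM and leave for 15 minutes before adding. Keep serum out of that step, as it disrupts complex formation. Over half the cells should be green by 24 to 48 hours.

If only the old PEI fails, bin it. If both fail but the commercial reagent works, titrate PEI to DNA from 2:1 to 4:1 by mass, or just use that reagent. If everything fails, check the DNA concentration and run it on a gel, then thaw younger cells.

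Then redo the whole experiment with the same treatment stocks, checking GFP before you treat. Read a spare vehicle well first, looking for firefly near your usual 200,000 and Renilla well above background.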